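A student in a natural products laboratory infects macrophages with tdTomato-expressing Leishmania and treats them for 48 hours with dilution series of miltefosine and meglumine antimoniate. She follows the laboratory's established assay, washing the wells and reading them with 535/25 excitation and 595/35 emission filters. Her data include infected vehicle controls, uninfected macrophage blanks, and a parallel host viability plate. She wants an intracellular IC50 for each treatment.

**Question 1. The compounds on this plate are miltefosine and meglumine antimoniate. Why does their identity matter to the readout?**

It matters because neither is a flavonol aglycone. Compounds of that class, such as fisetin, can produce red background in macrophage cultures at tens of micromolar, probably through fluorescence from cell-associated compound. The background may persist through washing and blank subtraction, so their IC50s are obtained by counting stained amastigotes. The student's two drugs have no comparable fluorescence, and both are compatible with a tdTomato readout. She can take red signal as a measure of parasite burden and analyze the plate as usual.

**Question 2. How should she get from the readings to the IC50s?**

She first subtracts the mean uninfected macrophage blank from every infected well, including the vehicle controls. Next, she uses those corrected values to calculate percent inhibition as 100 × (1 − treated signal/vehicle signal). She plots inhibition against log concentration for each drug and checks that the doses give responses on both sides of 50%. She then fits a sigmoid curve by nonlinear regression and reports the IC50 with its confidence interval and exposure time. If a series never reaches 50%, she reports that the IC50 exceeds the highest dose tested.

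**Question 3. Does she need further experiments before reporting?**

She needs only her normal independent repeats. The assay is already established, and nothing in these treatments calls for replacing it with slide counts. From the viability plate, she fits the concentration that reduces macrophage viability by half over the same 48 hours, which is the CC50, and reports selectivity as CC50/IC50. If viability never falls that far, she gives selectivity as a lower bound. A ratio well above 1 supports an effect on the parasite at doses the host cells tolerate. Her fluorescence IC50s can go into the report as they stand.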